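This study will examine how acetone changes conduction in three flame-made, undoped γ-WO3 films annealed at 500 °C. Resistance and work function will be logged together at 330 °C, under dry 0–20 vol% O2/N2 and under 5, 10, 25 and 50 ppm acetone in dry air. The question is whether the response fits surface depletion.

Before calibrating anything, we will cycle oxygen from 20% to zero and back, accepting it as a band-bending reference only if settled ln R is linear in φ and retraces. This material responds non-monotonically to oxygen, making any fitted slope arbitrary, but log-linearly to acetone. Non-monotonic oxygen data will therefore stay unfitted. Acetone data at constant oxygen, if log-linear and well above probe noise, will be fitted to ln(R/R_air) = Δφ/(mkT), relative to dry air. Because straightness cannot exclude proportional affinity or bulk shifts, we will report an apparent m.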